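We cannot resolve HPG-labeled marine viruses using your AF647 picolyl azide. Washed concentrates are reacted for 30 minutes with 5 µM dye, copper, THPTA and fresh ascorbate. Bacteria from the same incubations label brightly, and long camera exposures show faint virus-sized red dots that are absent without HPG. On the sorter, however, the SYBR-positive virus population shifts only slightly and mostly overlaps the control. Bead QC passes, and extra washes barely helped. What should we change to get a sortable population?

Try a six-hour, oxygen-free reaction with much less dye first. Your chemistry works, but each virus probably carries too few dyes for the sorter's brief exposure. Bead QC doesn't test sensitivity that low.

- Bubble all solutions with argon to keep the copper active. Use 0.5 mM copper sulfate, 2.5 mM THPTA and 25 mM each of aminoguanidine and fresh ascorbate, capped with little headspace in the dark at room temperature. The best time may vary, so compare a 30-minute aliquot.
- Drop the azide to 0.1 µM in that reaction, since stuck dye resists washing.
- Trigger on SYBR, use the lowest pressure and flow rate, maximize red laser power, and check delay and gain with dim beads.
- If overlap persists, try biotin picolyl azide, wash out copper and free biotin, then add streptavidin-PE. This is much brighter per site. Compensate for SYBR spillover.
- Increase HPG or incubation time if virus production holds up.

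Judge each against a matched control without HPG. Failing that, use a more sensitive sorter, or sort above the control's 99.9th percentile and confirm enrichment by microscopy.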